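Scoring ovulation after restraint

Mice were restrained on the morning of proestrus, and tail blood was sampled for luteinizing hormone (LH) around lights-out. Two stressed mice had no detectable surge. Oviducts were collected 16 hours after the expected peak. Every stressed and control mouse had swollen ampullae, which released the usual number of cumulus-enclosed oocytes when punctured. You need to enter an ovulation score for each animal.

Scoring hastily from LH alone would wrongly list two mice as having failed to ovulate. Ampullary counts can mislead too, when a stressed mouse has empty ampullae: she may have ovulated early and moved her oocytes downstream, so the whole oviduct needs searching. Here, however, every mouse had her oocytes in swollen ampullae at the expected hour, leaving no absence to explain. Use the counts you have, and score all the mice as ovulating at approximately the normal time. Record the two undetected surges separately. No further dissection is needed.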